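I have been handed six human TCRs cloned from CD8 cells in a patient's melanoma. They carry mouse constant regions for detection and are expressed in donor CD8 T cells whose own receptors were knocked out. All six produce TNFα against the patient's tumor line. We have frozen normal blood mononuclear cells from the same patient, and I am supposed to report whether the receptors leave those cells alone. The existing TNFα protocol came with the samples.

What would a blank TNFα plot tell me? This protocol was proven on tumor, and normal blood cells may present much less antigen. Since degranulation needs less stimulation than cytokine synthesis, I could miss real recognition. I need CD107a as my main measurement, with TNFα as its companion.

My basis is limited experience with mouse receptors on splenocytes, so I should check whether the gap appears in this human system.

1. I will titrate a known peptide onto HLA-appropriate blood cells with its matching TCR and find where each marker fades. A high dose alone would hide any difference in sensitivity.
2. I can omit mouse CD8, because these receptors see human HLA and already have the right coreceptor.
3. I will test all six and several irrelevant TCRs against medium, melanoma, and both newly thawed and cultured blood cells. Dye-labeling the targets is essential because they include human T cells.
4. I will put fluorescent anti-human CD107a in at mixing, since the protein visits the surface only briefly. Brefeldin A and monensin follow at one hour.
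5. At five hours, I will stain for viability, human CD8, mouse TCRβ and intracellular TNFα, then gate on living, unlabeled CD8 cells with the introduced receptor.
6. Each marker gets its own baseline, the higher of that receptor in medium or irrelevant receptors on identical targets. My initial cutoff is baseline plus three standard deviations of the negative controls, exceeded reproducibly. Either marker can establish self-reactivity, including CD107a by itself. I will leave the inherited fold-change rule aside because the backgrounds differ.
7. I will retest faint positives with HLA class I blocked.

If both markers stay negative and the controls behave, I can write "provisionally tumor-specific." I must add that blood cells cannot speak for melanocytes or other tissues, and that a positive result would not by itself establish toxicity in a patient.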